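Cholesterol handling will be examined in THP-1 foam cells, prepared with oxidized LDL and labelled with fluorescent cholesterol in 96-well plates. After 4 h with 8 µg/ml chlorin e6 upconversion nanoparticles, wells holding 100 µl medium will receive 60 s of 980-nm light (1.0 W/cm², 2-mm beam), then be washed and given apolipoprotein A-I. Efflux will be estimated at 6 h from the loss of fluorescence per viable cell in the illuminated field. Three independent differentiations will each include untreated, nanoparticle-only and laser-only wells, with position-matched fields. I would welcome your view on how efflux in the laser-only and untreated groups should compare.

The fluorescent cholesterol first enters cell membranes, and some is esterified and stored in lipid droplets. For the laser alone to change the result, it must alter the label, its movement out of these pools, or the cells being counted.

Heating is the most plausible route, because water absorbs at 980 nm. A 2-mm beam covers 0.031 cm² and delivers about 31 mW, or 1.9 J in 60 s. With an absorption coefficient near 0.5 per cm, the roughly 3 mm of medium absorbs about 14%, or 0.26 J. That would warm 100 µl by only about 0.6 °C with no heat loss. The illuminated column will be warmer, but heat diffuses out of it within seconds, limiting the local rise to roughly 1 to 2 °C. Heat stress generally needs temperatures around 41 °C or above for many minutes, so this brief warming should not affect six hours of transport.

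The label could also be bleached, which would be scored as efflux. However, the usual cholesterol fluorophores do not absorb at 980 nm, two-photon excitation is negligible at this intensity, and these wells contain no nanoparticles to generate visible light or singlet oxygen.

Washing then removes loose label and detached cells. Some remaining label passes to apolipoprotein A-I through ABCA1, some leaks passively, and much of the esterified pool stays behind. Imaging bleaches a little more. These losses apply equally to both groups, and position-matched fields make the final fluorescence per viable cell comparable.

Laser-only and untreated wells should therefore show essentially the same efflux, within experimental scatter. Both should lose fluorescence at the baseline rate for foam cells given apolipoprotein A-I, and the laser-only control is suitable as planned.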